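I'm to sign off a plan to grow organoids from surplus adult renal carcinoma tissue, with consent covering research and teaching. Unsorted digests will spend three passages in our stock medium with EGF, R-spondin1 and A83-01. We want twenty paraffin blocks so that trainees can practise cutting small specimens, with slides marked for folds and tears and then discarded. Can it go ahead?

Permission to use patient tissue for training is the obvious question, and the consent covers it. What catches my eye is a mixed digest being passaged in a generous medium, where the better-suited population can displace the other. In renal carcinoma cultures, R-spondin1 and A83-01 help normal epithelium, while the tumour generally needs EGF but neither of those. If I wanted tumour lines, I'd keep EGF, drop the pair, and confirm by withdrawing factors from tumour and normal cultures in parallel.

But overgrowth misleads only when a conclusion depends on which cells grew. These slides will be judged on folds and tears. A normal kidney organoid tests someone's microtome technique as well as a malignant one, and nobody will use it to learn diagnosis.

The cultures may well drift, and the blocks will serve regardless. I'll approve the stock medium as written, and we'll fix and embed once there's enough for twenty blocks.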